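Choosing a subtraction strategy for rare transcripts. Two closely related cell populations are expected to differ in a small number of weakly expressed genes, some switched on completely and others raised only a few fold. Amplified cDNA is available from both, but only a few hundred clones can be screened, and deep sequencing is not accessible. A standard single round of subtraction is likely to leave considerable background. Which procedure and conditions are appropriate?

Use suppression subtractive hybridization (SSH) followed by mirror orientation selection (MOS). SSH normalizes abundance, and MOS removes much of the background that dominates when true differences are few.

Start with minimally amplified, RsaI-digested cDNA and subtract in both directions. Use 30-fold driver for 8 hours at 68 °C, then combine with fresh denatured driver for 16 to 24 hours. For stronger enrichment, pilot a 45 hour first hybridization, raising PEG from 5% to 15% for the second. Without that increase, the few remaining single strands may yield no library. Pool about ten independent primary PCRs before nested PCR. For MOS, remove one adaptor, denature, reanneal, fill in and amplify with the remaining adaptor's primer.

Expect mainly on/off genes and differences above fivefold. A parallel subtraction with less driver may retain smaller changes, at the cost of background. Representational difference analysis is better if only on/off genes matter.

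Screen with forward and reverse subtracted probes, then confirm by qPCR on unamplified material.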